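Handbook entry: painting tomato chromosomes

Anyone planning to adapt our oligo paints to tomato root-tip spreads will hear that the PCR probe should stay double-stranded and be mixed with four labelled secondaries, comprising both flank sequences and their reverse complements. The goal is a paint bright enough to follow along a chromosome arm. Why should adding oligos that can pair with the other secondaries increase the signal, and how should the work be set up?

A PCR product has two strands, so two flanks provide four binding sequences. These stay accessible after hybridization, and the complementary secondaries recruit more dye. Some secondaries anneal in solution, but not enough to cancel the gain. On cucumber mitotic chromosomes, four paint more brightly than two and about as well as single-stranded probes with two. Part of the gain may also come from more total labelled oligo or better binding by the added pair, but four work either way. Tomato is untested, so use the cucumber recipe as the starting point.

1. Give each 42-nt genomic oligo two different 35-nt non-genomic flanks and outer 20-nt primer sites. Cover every region you need to see, because regions without oligos stay dark.
2. Amplify with unlabelled outer primers to build up template. Reamplify with TAMRA- or FAM-labelled 20-nt flank primers to add dye, and column-purify to remove leftover primers. Do not separate the strands.
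3. Order both flanks as 33-mers, without the 2 nt nearest the genomic segment, and both reverse complements, all labelled at both ends. Premix at 10 μM. This is the key step, because one secondary per flank serves only one strand.
4. Mix 10 μL deionized formamide, 2 μL 2× SSC, 1 μL probe, 1 μL secondary mix and 4 μL 50% dextran sulphate. Read the SSC label, since conventional mixes use 20× stock.
5. Denature everything together to open the duplexes. Apply to prepared slides, hybridize overnight at 37 °C and wash as usual to remove unbound label.
6. Include a secondaries-only slide in the first tomato run. Staining there is independent of the probe and calls for a lower dose or more stringent washes.
7. In that run, image one sparse probe at identical exposure with two secondaries, two at double dose and four. This separates the effect of dose from that of the complements, and two suffice if they match four. Expect four to give the best signal over background, and on that result adopt all four for your tomato slides.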